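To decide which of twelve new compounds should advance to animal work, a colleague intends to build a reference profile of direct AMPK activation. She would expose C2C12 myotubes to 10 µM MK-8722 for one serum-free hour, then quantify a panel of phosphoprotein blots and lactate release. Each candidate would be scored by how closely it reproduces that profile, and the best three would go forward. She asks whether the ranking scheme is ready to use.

Most people would begin as she does, with a high dose of a trusted activator to get a clear reference. Here that choice could send the wrong compounds forward. An hour of 10 µM MK-8722 reduces respiration and mitochondrial ATP production in serum-free C2C12 cells, without visibly thinning the culture. Her reference would combine direct activation with mitochondrial impairment. A candidate that harms mitochondria could then score well, while a clean activator could appear incomplete.

The reference dose must be fixed before anything is ranked. About 1 µM is the place to start, since it does not impair respiration under these conditions.

1. She should treat myotubes with vehicle and 0.1, 0.3, 1, 2.5 and 10 µM, using the planned medium and timing and a constant amount of DMSO. Phenformin provides an energy-stress comparison.
2. She should blot for phospho-ACC and AMPK phospho-Thr172. If ACC phosphorylation reaches a plateau before Thr172 increases, the lowest dose on that plateau becomes the reference.
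3. If the two increase in step, she should measure oxygen consumption or AMP/ATP at the lowest dose with strong ACC phosphorylation. Evidence of stress means lowering it or choosing another reference compound. Otherwise she can adopt it provisionally, as AMPK activity may offset a slight energy deficit.
4. She should collect the full blot panel and lactate measurements at that dose, keeping the 10 µM samples out of the reference. Filtering a high-dose profile through an AMPK knockout would not rescue it, because direct and indirect activation both disappear.
5. She should titrate each candidate too, since other activators may have different limits, and profile each at its own lowest strongly signalling dose.

She can then calculate the similarity scores and advance the three closest matches among the compounds that phosphorylate ACC strongly without signs of stress.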